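A tetracycline switch is meant to hold a gene off until inducer arrives. I read that one which behaves in E. coli can be nearly fully on in Pseudomonas putida, possibly from too little repressor. Uninduced cultures then make a false negative control.

I also read about GAL80, a repressor used to remove labelling from unwanted fly neurons. Entire groups can stay bright, probably because the balance of repressor and activator varies, and their fibres get misassigned. In each case an intended shutdown is taken for an achieved one.

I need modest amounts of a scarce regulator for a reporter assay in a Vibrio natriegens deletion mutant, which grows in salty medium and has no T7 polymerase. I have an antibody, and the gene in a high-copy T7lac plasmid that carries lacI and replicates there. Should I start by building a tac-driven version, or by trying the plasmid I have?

Building first takes a shutdown on trust too, and even faint activity can suffice when it is multiplied. The missing polymerase is my equivalent of the repressors, and my plasmid may be the neuron that stays lit. I could underrate it and lose a week.

Their leftovers are a nuisance, whereas mine could be the supply. In E. coli lacking T7 polymerase, such a plasmid can exceed native levels and follow IPTG dose, possibly through host polymerase. I can only suspect that in Vibrio, and the doses may differ. I will try the existing plasmid at 0, 3, 5, 10, 15, 100 and 1000 µM, immunoblotting beside wild type and empty vector. If the bands rise with dose, I will choose from them. If they are absent or flat, I will subclone.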